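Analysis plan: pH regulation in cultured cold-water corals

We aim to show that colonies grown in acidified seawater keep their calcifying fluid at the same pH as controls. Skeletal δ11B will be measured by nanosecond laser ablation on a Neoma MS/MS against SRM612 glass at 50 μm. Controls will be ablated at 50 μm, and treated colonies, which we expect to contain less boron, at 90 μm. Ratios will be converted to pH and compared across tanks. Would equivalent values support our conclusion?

Only the treated colonies would be ablated with a wider beam than the glass, so beam size is confounded with treatment. On this type of instrument and laser, that mismatch raises carbonate δ11B and hence calculated pH. It could cancel a real decline and make the corals appear to regulate perfectly. Anyone expecting the fall found on Neptunes, or predicted by a plasma-loading model, would wrongly think the test conservative. As drafted, the plan cannot support the conclusion, and it is amended as follows.

1. Both groups and the glass will be ablated at 80 μm, with one fluence and repetition rate. This keeps most of the wanted signal and avoids the rise.
2. We will aim for about 40 mV of 11B or more, which typically gives reproducibility better than 1‰.
3. Each session will include a homogeneous carbonate standard, measured the same way and compared with its accepted δ11B.

Only sessions in which that standard agrees within uncertainty will enter the pH comparison.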